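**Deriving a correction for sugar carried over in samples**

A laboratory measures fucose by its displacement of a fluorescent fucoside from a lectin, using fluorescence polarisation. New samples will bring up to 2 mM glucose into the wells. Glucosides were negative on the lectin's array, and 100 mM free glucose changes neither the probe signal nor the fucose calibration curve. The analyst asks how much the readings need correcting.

Array and competition negatives can conceal a separate pocket that buries the anomeric hydroxyl, which matters when claiming that a free sugar binds nowhere. Here the readout concerns only the probe's sites.

At those sites, mass action gives probe occupancy as p/(1 + p + f + g), where p, f and g are the free probe, fucose and glucose concentrations divided by their respective dissociation constants. The unchanged curve shows that g is negligible at 100 mM. At 2 mM it is fifty times smaller. Drop g and use the ordinary calibration without correction or further binding measurements.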